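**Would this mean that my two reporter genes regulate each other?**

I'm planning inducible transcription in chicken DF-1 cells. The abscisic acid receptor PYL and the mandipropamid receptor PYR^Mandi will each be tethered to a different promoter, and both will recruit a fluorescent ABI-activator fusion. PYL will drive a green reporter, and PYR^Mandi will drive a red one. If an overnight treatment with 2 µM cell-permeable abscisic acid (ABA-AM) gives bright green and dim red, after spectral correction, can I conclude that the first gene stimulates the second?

**Best answer**

No, because your one ligand might be operating both receptors. In mammalian cells, ABA-AM in the micromolar range can weakly induce ABI binding to PYR^Mandi. Whether it does so in chicken cells, and enough to drive transcription, is something you need to check.

Make two versions of your cells, each retaining the activator and both reporters but only one receptor. Run vehicle, ABA-AM and mandipropamid on each, overnight and at your real doses. Red above vehicle after ABA-AM in the version lacking PYL shows that the response does not require induction of the green gene. Green after mandipropamid in the version lacking PYR^Mandi would reveal a leak the other way.

If ABA-AM leaks, begin by titrating it down. Include 200 nM, but remember that it comes from short COS-7 recruitment assays and may not suit overnight expression. Make sure green is still usable, then repeat with both receptors, even if the single-receptor wells looked clean.

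Until those controls are done, treat dim red as possible receptor cross-activation and make no claim about gene regulation.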